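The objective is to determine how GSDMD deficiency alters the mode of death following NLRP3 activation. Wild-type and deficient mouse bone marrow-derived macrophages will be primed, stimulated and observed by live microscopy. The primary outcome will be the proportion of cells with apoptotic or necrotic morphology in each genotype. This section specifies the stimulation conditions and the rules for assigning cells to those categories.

The default stimulus will be 5 mM ATP, following three hours of 100 ng/mL LPS. Nigericin can conceal the genotype difference by swelling deficient cells whose apoptotic caspases are active.

A caspase-3/7 reporter and 0.1 µg/mL propidium iodide (PI) will be loaded two hours before stimulation. Because pyroptotic cells also become positive, only the interval from reporter onset to PI entry will be considered, as secondary evidence.

Given that laboratories report differing outcomes, a pilot will track both genotypes for several hours from stimulation. Conditions will be ATP, 20 µM nigericin, LPS alone, and ATP with an NLRP3 inhibitor to control for inflammasome-independent blebbing.

Nigericin will be retained if deficient cells shrink and become positive well before PI entry. Absent reporter activity with both stimuli will prompt review of priming and detection. ATP will be confirmed if positive deficient cells swell with nigericin, shrink with ATP, and show no lasting fragmentation under inhibition. Morphology will be scored only with a stimulus that meets its criteria.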